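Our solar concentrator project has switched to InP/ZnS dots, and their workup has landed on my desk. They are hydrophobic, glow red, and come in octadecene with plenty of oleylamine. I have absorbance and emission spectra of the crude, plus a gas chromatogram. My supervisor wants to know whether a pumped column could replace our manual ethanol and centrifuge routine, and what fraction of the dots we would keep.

A column's recovery figure arises from two events: dots must stay behind during washing, then leave during elution. On nonporous hydrophobic beads, what keeps them behind is a film of their own oil. If I copied our ethanol routine, I would get less film and loose clumps with no grip of their own. I therefore want methanol at the inlet, since it leaves the oil as a second liquid. Our oleylamine should help that liquid spread.

This is established only for one CdSe/ZnS formulation, so InP is plausible but untested. My first job is to shake crude and beads with each candidate solvent under the ultraviolet lamp. I want red-coated beads, without flocs or floating drops. Any solvent that dissolves the crude completely is ruled out.

If methanol passes, I will pack 24 mL of octadecyl-silanized glass beads, 70–110 μm across. I will pulse dye through and call the volume that clears 99.5% of its integrated signal VE. Then I will flush with methanol and pump in 2 mL of crude with more methanol, at 10 mL/min or slower. The glow should occupy at most three quarters of the bed. Leakage would send me back to check wetting and cut the load.

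I will rinse with 2 VE of methanol before allowing any ethanol in. Ethanol extracts the film more aggressively, so it gets just 0.5 VE, trimmed if red appears downstream. Finally, I will collect the glowing hexane eluate.

The fraction kept is first-exciton absorbance times volume for the product, divided by the same for the feed, with dilutions corrected. For mass removal, I will dry the waste overnight at 100 °C and divide the residue mass by the crude mass. Quantum yield and gas chromatography will reveal damage and remaining ligands. I am hoping for the equivalent of one manual precipitation, done automatically.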